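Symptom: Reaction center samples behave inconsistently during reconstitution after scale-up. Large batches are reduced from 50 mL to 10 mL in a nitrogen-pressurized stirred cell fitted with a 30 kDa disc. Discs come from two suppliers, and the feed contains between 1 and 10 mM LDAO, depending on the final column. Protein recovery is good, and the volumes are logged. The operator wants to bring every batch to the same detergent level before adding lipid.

Likely cause: The batches keep different fractions of their detergent. As with spin concentrators, micelle mass and nominal cutoff do not predict what stays behind. Dilute DDM, for instance, crosses a 50 kDa polyethersulfone (PES) spin unit but collects in a cellulose one of the same rating. Feed concentration matters too. On 30 kDa PES, expect very dilute LDAO to pass and 10 mM LDAO to be mostly retained.

Remedy: Settle on one disc type and one feed concentration, then calibrate that combination. Factors for spin units rest on limited evidence and should not be assumed to hold in a stirred cell.

1. Concentrate protein-free buffer with the usual pressure, stirring speed, temperature and volumes. Keep samples of the feed, retentate and pooled filtrate.

2. Assay all three. Proton NMR against 1 mM DSS works if you compare integrals per proton and correct for dilution. The amounts in the retentate and filtrate should sum to the amount loaded.

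3. Calculate cf = (final − initial) / [(n − 1) × initial], where initial and final are the feed and retentate concentrations and n is the fold concentration. A value near zero indicates free passage, and a value near one indicates full retention.

4. For each matching batch, estimate free LDAO as initial × [1 + cf × (n − 1)]. If cf were 0.7, a 10 mM feed concentrated fivefold would reach 38 mM.

5. Multiply by the retentate volume and add the detergent bound to protein. This is usually under two grams per gram and is retained on either disc.

6. Top up using stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration). A negative answer means that the batch already exceeds the target.

If variation persists: Assay the protein concentrate directly, since heavy protein loads, lipids and a fouled disc may all increase retention. Avoid the alkyl NMR signals, which overlap with protein. The 5.34 ppm signal used for maltosides is not available for LDAO.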